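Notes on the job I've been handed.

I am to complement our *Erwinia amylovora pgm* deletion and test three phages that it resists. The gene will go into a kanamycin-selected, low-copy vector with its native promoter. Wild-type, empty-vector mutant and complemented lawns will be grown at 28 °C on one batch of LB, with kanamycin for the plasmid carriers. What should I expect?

Plasmid loss is the obvious worry, but selection continues in the lawns.

Restoring a metabolic gene does resemble experiments in which the means of applying something produces the effect credited to it. In prime editing, merely bringing the nicking enzyme to a reporter can lower its protein without an edit. With this mutant, the equivalent is an inducing sugar: arabinose alone restores infection by some phages, so rescue on induction can be falsely assigned to the gene.

That error needs an inducer added along with expression. My construct uses its own promoter, and the two mutant strains share the same medium, so they differ only in the insert.

I'll spot tenfold dilutions as usual and compare titers with the wild type. If losing *pgm* causes the resistance, the complemented strain should regain sensitivity while the empty-vector mutant stays resistant, and I can credit the gene.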